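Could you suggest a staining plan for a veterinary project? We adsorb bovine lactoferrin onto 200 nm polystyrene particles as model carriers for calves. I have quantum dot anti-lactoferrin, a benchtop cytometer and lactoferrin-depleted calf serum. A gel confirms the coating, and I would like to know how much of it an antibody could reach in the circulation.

Titrate the probe in both buffer and 50% depleted serum, reading without washing. Expect serum plateaus around 5–20% of buffer, probably because loosely associated proteins cover epitopes. Few coatings have been tested, so measure your own ratio.

Single particles scatter too weakly, so start near 10¹¹/mL, putting many in each event, and hold that concentration constant.

Then label serum-exposed, washed particles in buffer to check coating retention, and read prelabelled, washed particles in serum to check optical interference. If both match buffer and residual free lactoferrin is negligible, serum is hindering access.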